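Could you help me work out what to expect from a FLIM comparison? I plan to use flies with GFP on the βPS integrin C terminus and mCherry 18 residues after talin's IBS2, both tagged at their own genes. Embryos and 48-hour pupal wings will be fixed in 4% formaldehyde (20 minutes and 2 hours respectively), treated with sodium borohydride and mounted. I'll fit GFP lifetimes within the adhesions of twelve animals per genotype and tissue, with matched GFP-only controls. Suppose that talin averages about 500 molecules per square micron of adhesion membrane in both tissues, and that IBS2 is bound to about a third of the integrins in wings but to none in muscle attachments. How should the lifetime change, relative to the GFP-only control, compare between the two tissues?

The comparison depends on how much transfer comes from binding and how much from crowding. GFP and mCherry have a Förster radius of about 5 nm. With IBS2 on the integrin tail, the fluorophores might sit roughly 5 to 7 nm apart, giving perhaps 15 to 45% transfer per pair. With a third of donors bound, that averages 5 to 15%, or roughly 3 to 10% after allowing for mCherry that is immature or dark.

Could unbound neighbours produce as much by chance? At 500 molecules per square micron, there is one talin per 2,000 square nanometres, a spacing of about 45 nm. A circle of one Förster radius covers about 80 square nanometres, so only about 4% of donors would have an acceptor that close, even with everything in one plane. Since the protein barrels cannot overlap, chance transfer should be roughly 1 to 2%, and less if the rod lies away from the membrane. Rivalling the binding signal would take severalfold local enrichment, and equal average densities give no reason to expect that only in wings.

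The different fixation times could also shift GFP's lifetime, but your matched controls absorb that, provided each tissue is compared with its own. Fixation would have to destroy most of the mCherry to erase the wing signal, which is unlikely and would be obvious in the red channel.

You should therefore see a clear lifetime reduction in wings and little or none at muscle attachments. For a 2.4 ns donor, my rough estimate is a drop of 0.1 to 0.25 ns in wings, against 0 to 0.05 ns in muscle. The wing decay will mix quenched and unquenched donors, so an amplitude-weighted lifetime will show the drop best, while a single-exponential fit will somewhat understate it.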